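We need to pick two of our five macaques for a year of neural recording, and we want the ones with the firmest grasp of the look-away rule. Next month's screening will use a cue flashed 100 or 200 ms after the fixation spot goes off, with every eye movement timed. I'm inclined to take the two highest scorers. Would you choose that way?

Macaques in gap tasks like this look mostly toward the cue when they move about 100 ms after it, and become accurate soon afterwards. Your top scorers could simply be the monkeys that wait longest.

For each candidate, graph accuracy against the time from cue to eye movement, early guesses included. Find where each curve flattens yourself, as labs report differing results. For any animal still improving at its longest times, try allowing slower responses, beyond 300 ms, before ranking it. Then choose the two with the highest plateaus.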